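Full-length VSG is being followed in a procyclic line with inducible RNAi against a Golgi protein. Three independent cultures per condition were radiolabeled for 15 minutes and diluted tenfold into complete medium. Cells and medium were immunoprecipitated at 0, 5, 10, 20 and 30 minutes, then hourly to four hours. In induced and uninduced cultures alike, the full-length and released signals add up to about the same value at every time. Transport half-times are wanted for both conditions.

A hasty half-time would be too long if label had kept entering VSG after dilution, as it can for up to 30 minutes in some procyclic RNAi lines. Accounting for the label shows whether that applies here.

1. Let P be the full-length signal and R the released signal. Let s(t) be the rate of new incorporation and k the first-order rate constant for transport and release.

2. Synthesis feeds the full-length pool and transport drains it, so dP/dt = s(t) − kP. Surface cleavage supplies the fragment, so dR/dt = kP.

3. Whenever s is positive, P falls more slowly than transport alone would dictate and may even rise. P(0) then understates the label that must leave. This is the circumstance that calls for cycloheximide at the start of the chase.

4. Adding the equations gives d(P + R)/dt = s(t). With consistent recovery and negligible degradation, the slope of the total therefore measures continuing incorporation.

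5. Here the total is constant in both conditions, including throughout the closely sampled first half hour. Thus s is effectively zero. Dilution ended the pulse, and there is no reason to repeat the work with an inhibitor that might itself change trafficking.

6. The first equation reduces to dP/dt = −kP. Integration gives F(t) = P(t)/P(0) = exp(−kt), with the measured zero sample as a valid reference.

7. Setting F to one half gives the half-time, ln(2)/k.

Proceed with the ordinary analysis. Divide each full-length signal by its own starting value, retain all early points, and fit the three replicates for each condition. Report both half-times with confidence intervals, marking any beyond four hours as an imprecise extrapolation. Each describes ER exit, delivery to the surface and cleavage combined.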